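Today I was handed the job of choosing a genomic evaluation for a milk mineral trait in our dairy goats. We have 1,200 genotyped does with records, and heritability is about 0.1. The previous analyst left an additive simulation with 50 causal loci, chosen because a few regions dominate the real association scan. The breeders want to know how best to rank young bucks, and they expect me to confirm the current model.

I should put a tuned random forest up against GBLUP before confirming anything. My instinct says that an additive trait with 1,200 noisy records belongs to GBLUP, but with 50 QTL those conditions favour the forest. Trees can pick out markers near the biggest loci, while GBLUP treats all markers alike in advance.

QTL number matters most, so I will add scenarios with 100 and 5,000, each containing the smaller set, and cross them with herd size and heritability. I expect the forest to slide while GBLUP holds steady.

I will reserve one replicate for tuning and give both models the same twenty others. In the bucks' generation, I will correlate predictions with true breeding values, then calculate paired differences and their standard errors. Regressing truth on prediction will show how compressed the forest's values are.

The evidence for the crossover is narrow, so I must check which scenario matches our scan. Even a modest forest win would leave Bayesian variable selection to be tested.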